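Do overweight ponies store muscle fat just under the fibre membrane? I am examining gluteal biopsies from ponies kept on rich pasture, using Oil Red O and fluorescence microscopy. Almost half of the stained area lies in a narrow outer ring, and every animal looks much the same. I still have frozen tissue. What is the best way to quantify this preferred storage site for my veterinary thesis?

Stain fresh sections with BODIPY 493/503 before calling this a storage preference. Oil Red O can miss half the droplets or more and exaggerate the outer share, possibly because it also colours membrane lipids. Every pony would show the same distortion. On adjacent sections, calculate 100 × outer-ring stained area / total stained area for each dye, keeping ring width identical. If the share shrinks with BODIPY, suspect the stain. The evidence is slim and comes from humans, so this check matters in ponies. Electron microscopy can help resolve disagreement.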